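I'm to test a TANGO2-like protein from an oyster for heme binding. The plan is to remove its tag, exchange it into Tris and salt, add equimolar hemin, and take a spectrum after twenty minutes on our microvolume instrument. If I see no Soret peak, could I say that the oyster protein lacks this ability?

I'd be giving an unknown protein one chance, on other proteins' timing. Anything sluggish would register as incapable. It reminds me of marrow cultures, where some progenitors look unproductive at the usual one-week harvest but supply immune cells in week three, probably after extra developmental stages.

My twenty minutes could be that early harvest, and I'd invent an evolutionary loss. A bacterial TANGO2 can need over four hours with ferric hemin before its 412 nm peak shows, and DTT makes that peak earlier and stronger. For oyster, that's only a suspicion. To check, I'll keep paired tubes, with and without 5 mM fresh DTT, in the dark. I'll sample them and their single-component controls hourly for six hours before titrating or writing "no binding".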